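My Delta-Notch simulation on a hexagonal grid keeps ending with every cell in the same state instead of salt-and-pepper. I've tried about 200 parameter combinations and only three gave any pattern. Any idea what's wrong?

Most likely your feedback is too shallow to amplify differences between neighbours. Try the Collier model with both Hill coefficients at 2, a = 0.01, b = 100 and equal decay rates, averaging Delta over the six neighbours. In your own equations, raise the coefficients to 3 or 4 and put the thresholds near the uniform steady-state levels.

Also start with a few percent of random variation, since identical cells stay identical, and run for at least 100 protein lifetimes.

To separate the causes, simulate two cells, one with extra Delta. If they converge, check feedback strength and that Notch represses Delta. If they diverge but the grid won't, check that no cell counts itself as a neighbour, then steepen the feedback, because hexagonal grids need more gain.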